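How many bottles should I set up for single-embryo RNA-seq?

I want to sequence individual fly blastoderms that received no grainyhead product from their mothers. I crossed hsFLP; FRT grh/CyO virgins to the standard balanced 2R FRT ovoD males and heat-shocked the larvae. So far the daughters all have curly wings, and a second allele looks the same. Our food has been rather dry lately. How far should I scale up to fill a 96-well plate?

Best answer: More bottles won't help. That ovoD chromosome is lethal over grh alleles, probably because the insertion disrupts grh, though this is unmapped.

Replace it with a ubi-GFP chromosome carrying your allele's FRT on 2R. Heat-shock the larvae, mate non-Curly virgins to males lacking GFP, and hand-pick nonfluorescent embryos before lysis. Only homozygous mutant germlines produce these, so expect few and size your collection from a pilot.

Don't infer zygotic genotype from missing ftz-lacZ balancer reads, either. Without maternal grh, that reporter can go undetected in embryos that carry it.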